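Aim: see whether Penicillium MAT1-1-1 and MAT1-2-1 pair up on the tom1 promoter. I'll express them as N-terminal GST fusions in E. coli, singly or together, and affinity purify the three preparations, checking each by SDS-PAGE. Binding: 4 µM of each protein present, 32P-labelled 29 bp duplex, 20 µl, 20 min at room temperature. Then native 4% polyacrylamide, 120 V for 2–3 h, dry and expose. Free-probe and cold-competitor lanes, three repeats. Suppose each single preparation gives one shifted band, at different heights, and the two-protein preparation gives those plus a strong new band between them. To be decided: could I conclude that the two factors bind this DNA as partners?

Let's draw what is in each tube. GST forms a stable dimer, so our single preparations contain two MAT1-1-1 fusions joined together, or two MAT1-2-1 fusions. Each binds the probe and gives its own band. When we express both in one cell, the GST halves can pair regardless of what is attached, giving roughly a 1:2:1 mixture if expression is equal and pairing is random.

Now we run that mixture. The mixed dimer should migrate between the other two, and may well be the strongest band. That is exactly our supposed result, with no contact between the MAT proteins required. Only one of them even needs to touch the DNA.

Could the tag effect be too small to matter? At 4 µM we expect GST to be overwhelmingly dimeric, and coexpression gives it every opportunity to form mixed pairs. Cold competitor cannot distinguish the explanations, because a tag-linked pair still binds DNA. Even antibody supershifts would only show that both proteins are present.

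So we could conclude that each fusion binds this duplex, but not that the factors are partners. The middle band is most simply explained by GST heterodimers, although a real interaction remains possible. We should cleave and remove GST, or use a monomeric tag, then titrate the proteins alone and together. A joint complex that persists and forms more readily than independent binding predicts would support partnership, particularly if backed by a pull-down without GST dimerisation.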